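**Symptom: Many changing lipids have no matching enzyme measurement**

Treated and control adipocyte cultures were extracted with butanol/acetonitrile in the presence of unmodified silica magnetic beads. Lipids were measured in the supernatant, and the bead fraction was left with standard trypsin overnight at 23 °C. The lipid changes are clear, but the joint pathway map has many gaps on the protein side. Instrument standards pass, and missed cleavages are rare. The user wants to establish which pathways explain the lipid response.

**Likely cause:** The digestion may be limiting the map. Under these conditions, expect roughly 20–25% fewer proteins than with heat-stable rapid trypsin at 60 °C. Aggregates may remain inaccessible without heat or denaturant, although this explanation is untested. Rare missed cleavages do not clear the digest, because they reflect only the material recovered.

**Remedy:** Prepare fresh samples from both groups.

1. Add 420 µL of cold n-butanol:acetonitrile (3:1) to the cells.
2. Add 80 µL of aqueous beads at 10:1 beads:protein. Both 400 and 700 nm suit proteomics, but 400 nm may yield more metabolite features.
3. Sonicate cold for five minutes, then stand on ice for five.
4. Place on a magnet and save the extract.
5. Take up beads carrying 100 µg of protein in 100 µL of rapid digestion buffer containing 5 mM TCEP and 20 mM chloroacetamide.
6. **Add rapid trypsin at 1:10 enzyme:protein and shake for 40 minutes at 60 °C and 1,000 rpm.** This is the key change. A cheaper option, 1:25 for 60 minutes, performs almost as well, and 90 minutes is unnecessary. Ordinary trypsin may not withstand the heat.
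7. Remove the supernatant to a clean tube, add 50 µL of 2.5% trifluoroacetic acid, and desalt.

**Verification:** Evidence across cell types is lacking. Test old and new procedures in about four replicates each at equal input, scoring identifications, sequence coverage and quantitative precision ahead of missed cleavages. Overnight digestion at 37 °C and other bead surfaces would need their own tests. Repeat the pathway analysis using one procedure throughout.

**If gaps persist:** Biphasic methyl-tert-butyl ether extraction can go deeper. Dissolve its pellet in 8 M urea, dilute to 1 M, and digest overnight. Expect more handling and noisier metabolite measurements.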